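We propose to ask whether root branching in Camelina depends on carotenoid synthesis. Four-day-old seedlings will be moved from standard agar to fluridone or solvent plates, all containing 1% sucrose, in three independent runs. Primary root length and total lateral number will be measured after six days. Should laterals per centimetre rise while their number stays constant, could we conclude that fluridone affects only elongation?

Review: Many readers will fear that bleached seedlings simply run out of sugar, but your medium supplies it. My concern is that the total spans root with two histories, formed before and during exposure. Merging a responsive portion with unresponsive or contrary ones drags the result towards no change. Thus kidney cells lacking Rac1 overactivate a contraction signal just before dividing, yet look normal when all stages are extracted together.

Your whole root is such a mixture, and a constant total could lead you to dismiss a real branching response as a length artefact.

Arabidopsis transferred to fluridone makes more laterals on its existing root, apparently because auxin rises temporarily, and fewer on new root. I suspect the same of Camelina, though that needs testing. Please mark tips at transfer, image daily, and report counts and lengths for both zones against the corresponding controls, initially at three to four days. Extra laterals above the mark could not come from a smaller denominator, and would rule out an effect on elongation alone.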